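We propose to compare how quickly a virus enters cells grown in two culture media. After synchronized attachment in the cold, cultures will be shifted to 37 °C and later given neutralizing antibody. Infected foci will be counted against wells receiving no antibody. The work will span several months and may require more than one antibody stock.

The customary starting point would be a published warming interval or the half-time of genome release. Neither transfers reliably. Antibody escape runs behind measured genome release for one human astrovirus in Caco-2 cells, with a midpoint near one hour for one antibody and two for another. By contrast, human metapneumovirus on BEAS-2B cells has largely escaped by 10 minutes.

The first stage will therefore use our own materials in control medium. Paired wells will be warmed for 0, 5, 10, 20, 30, 60, 120, 180 and 240 minutes before receiving antibody or diluent. Their focus ratio will define escape.

A run with substantial survival at zero will be repeated after correcting the antibody treatment or any premature warming. Earlier samples will be added if escape exceeds half at five minutes, and later ones if it ends below half or is still increasing. The midpoint will be interpolated between the flanking warmed samples and reported as an escape time.

Each new stock or procedural change will trigger another curve. Both media will then be compared at that midpoint, side by side, using one stock.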